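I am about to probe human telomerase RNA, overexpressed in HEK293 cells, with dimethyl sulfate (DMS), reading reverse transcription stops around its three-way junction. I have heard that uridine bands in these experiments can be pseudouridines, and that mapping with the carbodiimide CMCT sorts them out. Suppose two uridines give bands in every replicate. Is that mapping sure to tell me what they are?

No, it supports a probable assignment and can leave sites unresolved. Reproducible U stops often coincide with pseudouridine in this system, likely because it reacts more readily with DMS, but results differ between labs, so check yours.

Map DMS-free cellular RNA with and without CMCT, beside a CMCT-treated unmodified transcript, including the alkaline stripping step. A stop unique to treated cellular RNA means probable pseudouridine. No stop makes local environment worth considering, while a stop in either control leaves the site unassigned.

Until then, report both as possible pseudouridines and make no structural claim about them.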